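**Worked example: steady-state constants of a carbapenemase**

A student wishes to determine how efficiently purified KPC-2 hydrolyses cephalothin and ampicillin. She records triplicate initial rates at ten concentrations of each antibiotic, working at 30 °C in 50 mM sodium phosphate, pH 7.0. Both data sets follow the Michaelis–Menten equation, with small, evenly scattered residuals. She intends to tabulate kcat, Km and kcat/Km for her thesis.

These fits yield only apparent constants. Phosphate inhibits KPC-2 competitively (Ki ≈ 7 mM), and competitive inhibition preserves the hyperbolic shape, so residuals give no warning. At 50 mM, Km is raised severalfold and kcat/Km falls accordingly. Inhibitor IC50 values are similarly inflated. The size is less certain for ampicillin than for cephalothin.

The measurements should be repeated in 10 mM HEPES supplemented with 150 mM NaCl and 0.1 mg/mL BSA, adjusted to pH 7.0 at 30 °C. Buffer interference is then assessed as follows.

1. Prepare four concentrations of the buffer under test, spanning 10 to 100 mM, at identical pH.
2. Calculate I = ½Σcz² from each ion's concentration and charge, and add NaCl until all four match. Otherwise, salt effects are confounded with binding.
3. Record replicated saturation curves in each solution.
4. Fit globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and compare with mixed inhibition by an extra-sum-of-squares F-test.
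5. Check the separate fits for increasing Km at constant kcat, and adopt a concentration far below Ki.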